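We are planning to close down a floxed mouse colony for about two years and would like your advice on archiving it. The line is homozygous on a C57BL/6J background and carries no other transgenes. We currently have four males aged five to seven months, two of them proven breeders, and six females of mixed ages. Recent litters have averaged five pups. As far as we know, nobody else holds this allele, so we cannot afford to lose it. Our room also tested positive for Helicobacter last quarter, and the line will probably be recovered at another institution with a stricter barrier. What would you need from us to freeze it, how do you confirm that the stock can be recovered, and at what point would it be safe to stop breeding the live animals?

We recommend freezing sperm now and continuing to breed until it has produced live, correctly genotyped pups, usually three to four months later.

1. Send us the allele details, genotyping protocol, breeding records, health report and tissue to reconfirm each donor's genotype.
2. Pair your younger females now. Collection is terminal, so we would start with one proven and one unproven male, separated from females for about a week, and take the second proven male once replacement sons are weaned.
3. We would freeze roughly 10 to 20 straws per male, keeping donors separate.
4. To confirm recovery, we would thaw a straw from each, assess motility, perform IVF with C57BL/6J oocytes and transfer embryos. Pups should all be heterozygous, and we would verify both loxP sites.
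5. You can close the colony once that succeeds and the straws are split between two sites. Depositing with MMRRC or EMMA adds protection.

Helicobacter need not delay freezing, because IVF with washed embryos transferred into clean recipients routinely eliminates it. Ask the receiving institution now about its import requirements.

Recovery from sperm needs an extra cross to regain homozygotes, adding about three months. If that matters, or IVF performs poorly, expand the colony and also bank around 200 homozygous embryos.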